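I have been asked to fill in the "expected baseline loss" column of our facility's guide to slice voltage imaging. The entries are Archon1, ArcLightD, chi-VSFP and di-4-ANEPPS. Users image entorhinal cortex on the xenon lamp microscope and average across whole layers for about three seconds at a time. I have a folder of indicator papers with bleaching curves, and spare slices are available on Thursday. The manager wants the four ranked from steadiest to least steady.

Our users average lamp-lit tissue, whereas the Archon1 bleaching curves describe single cells under a strong red laser. I cannot carry those curves over. With weak excitation, Archon1 may supply only a modest share of a layer's light, and the rest could be autofluorescence that fades. That explanation is unconfirmed, but the indicator I would have ranked first could well come last.

I will pencil in several percent for Archon1, a couple for ArcLightD, and about one for chi-VSFP and the dye. Support for this order is slim, and expression level could change it, so Thursday's slices will decide the entries.

For each label, I will acquire three-second sweeps without stimulation at normal lamp power and calculate 100 × (F_start − F_end) / F_start on raw traces. I also need columns for starting brightness and absolute loss, because they show whether a high percentage merely reflects a dim preparation. Then I will put unlabeled tissue under each filter set to gauge the background. Response size gets its own column, since a drifting indicator can still be sensitive.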